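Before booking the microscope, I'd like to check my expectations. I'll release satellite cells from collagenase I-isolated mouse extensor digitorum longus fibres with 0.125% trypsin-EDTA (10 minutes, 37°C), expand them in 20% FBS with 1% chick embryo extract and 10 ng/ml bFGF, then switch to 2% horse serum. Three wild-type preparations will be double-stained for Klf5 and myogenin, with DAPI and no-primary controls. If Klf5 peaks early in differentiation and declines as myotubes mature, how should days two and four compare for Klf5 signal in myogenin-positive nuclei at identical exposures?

Your comparison depends on what else changes between days two and four besides Klf5. One candidate is the cell mixture, since carried-over fibroblasts could multiply and express Klf5 themselves. Starting from isolated fibres keeps their numbers down, and fibroblasts lack myogenin, so they won't enter your measurement. They would have to overlap many muscle nuclei to matter, which is unlikely if you outline individual nuclei with DAPI.

The myogenin-positive population also changes. At day two it should consist mostly of newly differentiating cells and young myotubes, whereas by day four most nuclei will be in older myotubes. Some of those lose myogenin, so your selection will favour the less mature nuclei. That could soften the decline, but erasing it would require late starters to dominate at day four, which is unlikely when primary myoblasts differentiate so promptly after mitogen withdrawal.

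Finally, identical exposures don't make background cancel, because thicker myotubes can contribute more cytoplasmic fluorescence. This should be modest against a clear nuclear signal, and each day's no-primary control and local background subtraction will largely account for it.

Given the time course you describe, expect strong Klf5 staining in myogenin-positive nuclei on day two and weaker staining on day four, especially in mature myotubes, with perhaps a few bright latecomers. Compare background-subtracted intensity per nucleus, and set the exposure on day-two samples so that they don't saturate. You can book the microscope on that basis.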